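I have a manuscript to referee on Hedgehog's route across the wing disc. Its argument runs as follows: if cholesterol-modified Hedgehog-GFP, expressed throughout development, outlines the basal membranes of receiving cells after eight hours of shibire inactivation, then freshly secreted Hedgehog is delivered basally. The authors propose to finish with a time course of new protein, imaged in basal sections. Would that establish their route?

My difficulty is the jump from lifelong expression to fresh protein. Basal buildup is just what I would expect under their conditions. But when expression starts with the block, this protein reaches receiving cells mainly as puncta, both apical and basolateral, with no visible basal buildup at 8 or 24 hours. Their time course would skip the puncta above its sections.

The outlines might be a preexisting or overexpressed pool, or new protein might reach those membranes too dimly to register. I would request the same experiment on either reading, and I shouldn't claim that basal delivery is disproved.

They should hold expression off with Gal80ts at 18°C, then move the shibire-ts1 larvae to 32°C for 8 or 24 hours, with wild-type Dynamin and a fluorescent marker in the source cells. I want top-to-bottom stacks at roughly 0.5 µm spacing, uninduced and unblocked controls, and several discs from each expression scheme compared under matching blocks and settings.

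I will recommend major revision, with this experiment replacing the basal time course.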